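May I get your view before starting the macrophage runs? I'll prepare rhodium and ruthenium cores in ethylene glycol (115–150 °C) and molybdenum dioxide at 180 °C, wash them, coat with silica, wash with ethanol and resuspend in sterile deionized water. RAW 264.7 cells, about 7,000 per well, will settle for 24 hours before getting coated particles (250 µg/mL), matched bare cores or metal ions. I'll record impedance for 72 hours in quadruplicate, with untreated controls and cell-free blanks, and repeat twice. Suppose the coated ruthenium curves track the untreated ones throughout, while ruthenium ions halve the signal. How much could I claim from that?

Let's start with what impedance sees: cells covering and gripping the electrodes, so number, spreading and attachment together. Could settled particles supply signal that hides cell loss? Silica-coated particles should contribute little compared with a cell layer, and our cell-free blanks check that directly.

We might also wonder about endotoxin, since sterile water need not be free of it and RAW 264.7 cells spread when stimulated. Hot glycol synthesis and ethanol washes make heavy contamination less likely, without guaranteeing its absence. To mislead us, though, activation would have to cancel toxicity closely for 72 hours, despite their different time courses. That is unlikely when the curves overlap throughout.

Could crowding conceal an effect? These cells grow quickly, so a late plateau may be less sensitive. However, starting at 7,000 cells should give us an informative growth phase, and the ion response shows that the assay can register a substantial change.

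We can therefore claim that coated ruthenium at a nominal 250 µg/mL caused no detectable change in RAW 264.7 growth or adhesion over 72 hours, while the ion treatment halved the signal. That is reasonable evidence of no gross cytotoxicity under these conditions. The halving does not necessarily mean that half the cells died, and the flat comparison does not establish absence of inflammation or safety in vivo. To credit the silica with protection, we would need the matched bare cores to depress the signal, since metallic ruthenium may release few ions even uncoated.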